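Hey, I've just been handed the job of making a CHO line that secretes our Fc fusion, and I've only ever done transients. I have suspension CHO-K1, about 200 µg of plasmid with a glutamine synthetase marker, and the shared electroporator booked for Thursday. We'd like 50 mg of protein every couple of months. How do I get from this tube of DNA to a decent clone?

Select pools with methionine sulfoximine (MSX), then clone the best. Before Thursday, linearise 100 µg in the backbone, clean it up and get glutamine-free medium.

Run two cuvettes, each with ten million healthy cells and 40 µg, plus a mock. Start around 300 V and 900 µF, with 0.8 mL per 4 mm cuvette. Next day, spin into glutamine-free medium with 25 to 50 µM MSX, needed because K1 makes its own glutamine synthetase. Plate about 5,000 cells per well in 96-well plates.

Expect massive death, then outgrowth in three to five weeks. Screen by Fc ELISA, freeze the best pools and clone at 0.5 cells per well. Rank clones in shake flasks and check stability over two months.

Allow four months overall. Meanwhile, a litre or two of a good pool should supply your first 50 mg.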